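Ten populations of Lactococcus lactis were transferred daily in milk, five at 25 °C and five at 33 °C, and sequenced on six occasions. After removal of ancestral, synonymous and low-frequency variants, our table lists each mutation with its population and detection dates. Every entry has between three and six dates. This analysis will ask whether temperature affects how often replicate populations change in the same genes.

Pooling across dates can understate parallelism when mutations detected only once add private genes to a population's list. Here every mutation was detected at least three times in its population, so a persistence filter would remove nothing and that dilution cannot explain any difference.

We will therefore pool each population's mutated genes as usual and compute J = |A∩B| / |A∪B| for every pair at the same temperature. We will report the difference between the two means and assess it by reassigning temperature labels among whole populations.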